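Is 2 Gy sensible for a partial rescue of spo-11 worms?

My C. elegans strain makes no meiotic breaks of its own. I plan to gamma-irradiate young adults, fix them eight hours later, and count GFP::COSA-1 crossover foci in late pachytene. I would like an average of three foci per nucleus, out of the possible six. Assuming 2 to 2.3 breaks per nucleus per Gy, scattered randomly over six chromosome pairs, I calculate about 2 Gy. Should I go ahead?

Yes, that is a sound starting dose. Those yields mislead when the target is a number of RAD-51 foci, which rise by only about 0.7 per Gy in wild-type mid-pachytene nuclei one hour after exposure. You are counting a crossover marker at a low dose, which is the kind of measurement the worm yield was inferred from. The ordinary calculation applies.

1. Convert the target into a fraction of chromosome pairs. A pair that receives one or more breaks generally ends up with a single COSA-1 focus, so three foci means that half the pairs were hit.

2. Find the mean number of breaks needed. With random placement, the fraction hit is 1 − exp(−m), where m is the mean per pair. Setting this to 0.5 gives m = 0.69, or about 4.2 breaks per nucleus. Treating the six pairs as equal in size is adequate for planning.

3. Divide by the yield. At 2 to 2.3 breaks per Gy, you need 1.8 to 2.1 Gy. There are no programmed breaks to subtract in your strain.

4. Divide 2 Gy by the source's current dose rate to get the exposure time. If that is only a few seconds, ask the facility for an attenuator or a more distant position.

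5. Irradiate staged homozygous mutants and keep some unexposed siblings as a background control. Fix both groups at eight hours, as planned.

6. Count complete late pachytene nuclei in three-dimensional stacks from several gonads. Expect a broad spread around three, because the breaks fall at random.

Dose responses are not fully consistent between labs, so check the mean in your first batch, adjust if necessary, and confirm it in a second. There is no reason to triple the dose, which would push you to about five foci and lose the half rescue you want.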